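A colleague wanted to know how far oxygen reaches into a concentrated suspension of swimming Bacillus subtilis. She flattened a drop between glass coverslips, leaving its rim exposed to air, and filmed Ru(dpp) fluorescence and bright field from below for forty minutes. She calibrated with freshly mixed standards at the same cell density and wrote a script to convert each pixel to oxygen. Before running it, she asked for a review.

These maps could show oxygen in the very place where it has run out. Cells that stop swimming in an anoxic centre sink onto the lower coverslip and scatter light. Since oxygen also dims the dye, the script would read that loss as oxygen. Her standards match the density but contain no sediment, so they cannot reliably correct it.

The essential change is to outline any dense core in bright field, separately in every frame, because it can grow or erode. She should confirm at high magnification that its cells have stopped swimming, then mask it and label it "inferred anoxic". Frames without a core can be converted whole.

In the motile shell, she should average background-corrected intensity by distance from the rim, flagging the crowded band at the interface. For linear quenching, c/c_sat = (F₀/F − 1)/(F₀ − 1), where F is intensity relative to the air-saturated standard and F₀ is that ratio without oxygen.

The profile should approach zero at the mask. If it does not, she should question whether anoxia is what stopped these cells.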